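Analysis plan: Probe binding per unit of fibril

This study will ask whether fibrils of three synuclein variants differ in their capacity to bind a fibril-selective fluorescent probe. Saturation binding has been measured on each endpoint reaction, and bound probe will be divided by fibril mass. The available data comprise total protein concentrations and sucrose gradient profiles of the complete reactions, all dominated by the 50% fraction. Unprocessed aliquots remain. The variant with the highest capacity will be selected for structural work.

The only available estimate of fibril mass comes from gradients loaded with complete reactions. Their bottom fractions may include dense oligomers, which would inflate the denominator and could reorder the variants. We will therefore measure that denominator by pelleting in plain buffer, where such oligomers stay soluble.

Aliquots will be resuspended without sonication and centrifuged at 100,000g for 30 minutes. HPLC will give s, the ratio of supernatant to unspun concentration. Capacity will equal bound probe divided by [total protein × (1 − s)].

Each supernatant will go directly onto 10–50% sucrose steps at 113,000g for 4 hours, beside unspun, monomer and fibril controls. The volume-corrected share recovered below the monomer zone, multiplied by s, will give oligomer content. The rest of s will count as monomer, and recovery will be reported separately.

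Since this overlap has been seen mainly in one γ-synuclein variant, no common correction will be assumed. Before ranking, we will require fibrillar pellets and fibril-free supernatant bottom fractions by negative-stain microscopy, extending the initial spin if short fibrils remain.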